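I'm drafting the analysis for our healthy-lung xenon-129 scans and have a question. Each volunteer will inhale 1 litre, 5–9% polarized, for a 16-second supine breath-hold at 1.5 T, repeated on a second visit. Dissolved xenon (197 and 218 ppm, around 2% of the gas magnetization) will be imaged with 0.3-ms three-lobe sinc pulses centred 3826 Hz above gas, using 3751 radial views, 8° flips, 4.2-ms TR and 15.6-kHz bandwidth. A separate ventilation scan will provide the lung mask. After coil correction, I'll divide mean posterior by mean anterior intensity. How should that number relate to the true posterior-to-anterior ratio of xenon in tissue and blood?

Let's start with what the pulse excites. A three-lobe sinc has a time-bandwidth product of about four, so 0.3 ms gives us roughly 13 kHz, or 6.7 kHz either side of centre. The gas is only 3.8 kHz away and receives nearly the full 8°. To matter, it would need only about 0.16°, at which it already equals the dissolved signal. Here it is roughly fifty times stronger.

That gas signal also falls within our receiver bandwidth. In a radial acquisition, its frequency offset smears it across the image, so the lung mask cannot remove it.

We also drain the reservoir. Each pulse costs about 1% of the gas magnetization, giving a decay time of roughly 100 views, or 0.4 seconds. Most of our 3751 views will contain only noise.

Your number will therefore not measure the tissue-and-blood ratio. It will mainly reflect blurred, undersampled gas signal, probably with a flatter gradient, even if it repeats between visits. Before scanning, we should lengthen the pulse to about 1.2 ms or more, recheck the TR, and tune it on a gas-only phantom. An in vivo spectrum should then confirm that the gas peak is small beside the dissolved peaks.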